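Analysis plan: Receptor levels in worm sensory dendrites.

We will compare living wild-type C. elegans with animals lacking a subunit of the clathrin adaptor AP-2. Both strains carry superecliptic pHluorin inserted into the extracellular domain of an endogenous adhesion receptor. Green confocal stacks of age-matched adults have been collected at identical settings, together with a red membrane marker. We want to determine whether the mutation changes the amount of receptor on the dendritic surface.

Measure background-subtracted green intensity per micron of dendrite, traced from the red marker, and compare genotypes with each animal as one replicate. Interpret a brighter mutant as having more surface receptor.

That reading can fail with a continuously secreted fluorescent nanobody, because internalized label may supply most of the light and an uptake block then dims the cell. Our receptor carries pHluorin, which goes nearly dark in acidic compartments, so past uptake leaves no substantial fluorescent store. The ordinary intensity comparison is appropriate, and we will report the ratio with its confidence interval.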